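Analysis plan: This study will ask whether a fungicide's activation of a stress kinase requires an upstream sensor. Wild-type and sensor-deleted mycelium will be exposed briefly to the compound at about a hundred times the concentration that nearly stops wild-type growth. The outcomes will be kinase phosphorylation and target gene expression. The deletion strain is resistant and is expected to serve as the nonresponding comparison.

The proposed dose lies far above what inhibits growth. At a comparable excess of fludioxonil, resistant *Aspergillus fumigatus* ΔnikA can partly induce genes whose low-dose induction needs NikA. Whether unrelated systems do this remains open, so we will test ours.

Both strains will receive vehicle, the proposed dose, and tenfold and hundredfold dilutions, with several harvest times to detect delays. Each outcome will be compared with the same strain's vehicle and with untreated wild type, since baselines may differ. Only doses that activate wild type will count toward a finding of dependence. Growth will be analyzed separately.

Why would a strain without the sensor respond at all? The cause is not known. Surplus drug may reach another input, or the sensor may only make a single response faster or more sensitive. We will therefore report any such response without calling it an artifact.

If the mutant is always silent while wild type responds, we will retain the proposed dose. If the strains match down to inactivity, we will conclude that the sensor is unnecessary. If only the highest dose activates the mutant, we will judge dependence at the lower active doses.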